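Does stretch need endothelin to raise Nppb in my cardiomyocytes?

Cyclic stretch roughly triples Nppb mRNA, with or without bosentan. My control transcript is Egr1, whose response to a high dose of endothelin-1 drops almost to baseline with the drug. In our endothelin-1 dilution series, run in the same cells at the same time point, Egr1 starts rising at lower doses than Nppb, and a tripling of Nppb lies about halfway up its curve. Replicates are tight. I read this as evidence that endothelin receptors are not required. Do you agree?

Yes, that reading is sound. A control transcript gives false reassurance when the gene you care about saturates at much lower ligand doses, so that leftover receptor activity keeps it at its ceiling. Your dilution series shows the reverse. Nppb needs more endothelin than Egr1 does, so blockade that silences Egr1 is enough for Nppb too. The stretch response also sits on the rising part of the curve, where losing an endothelin contribution would show. Keep your bosentan dose, and report that the response did not require these receptors in your conditions.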